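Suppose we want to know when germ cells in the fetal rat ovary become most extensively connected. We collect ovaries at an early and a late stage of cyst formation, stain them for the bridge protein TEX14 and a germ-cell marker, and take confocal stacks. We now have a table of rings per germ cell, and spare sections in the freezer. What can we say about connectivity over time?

A quick reading could mistake older bridges for more bridges. In mouse ovaries, TEX14 accumulates after a bridge forms. It marks about half of RacGAP-positive bridges at E12.5 and about nine in ten at E14.5, so the count can nearly double with no added connections. That timing is not established for rats, which means we must check it ourselves.

Take those spare sections and stain RacGAP, TEX14 and the germ-cell marker together. Use z-steps of 0.5 µm or less. Now hide TEX14, and count every RacGAP ring or bar joining two germ cells. Confirm each position in three dimensions, since ordinary midbodies and remnants also stain. Call that count B, and call the number of germ cells in the same volume N.

Only then reveal TEX14. The bridges with any labeling, even patches, give you T. For each ovary, report B/N as abundance and T/B as maturity. If T/B rises while B/N stays level, you are watching maturation. And please don't require both markers, because that discards the same young bridges.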